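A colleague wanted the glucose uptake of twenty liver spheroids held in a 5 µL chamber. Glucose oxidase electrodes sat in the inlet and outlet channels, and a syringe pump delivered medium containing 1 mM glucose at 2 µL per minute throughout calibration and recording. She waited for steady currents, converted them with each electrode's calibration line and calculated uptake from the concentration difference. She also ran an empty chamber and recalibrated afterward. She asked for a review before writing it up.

Her approach is appropriate. Oxidase electrodes detect the hydrogen peroxide made by their enzyme, and in a few microliters of standing liquid that peroxide can build up and make glucose read too high. Here, however, the pump ran throughout, delivering a chamber volume every two and a half minutes. Peroxide was carried away during measurement just as it was during calibration, so no accumulation model is needed.

The calculation can go ahead in the usual way.

1. For each electrode, fit the standards to I = I0 + S·C, where I0 is the background current, S is the slope and C is the glucose concentration. Confirm that the sample currents lie within the linear range.

2. Compare the opening and closing calibrations, since the enzyme can lose activity with use. Account for any drift before comparing the two electrodes.

3. Average each current over the steady period and convert it with C = (I − I0)/S.

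4. Subtract outlet concentration from inlet concentration. Do the same for the empty chamber, and take that blank difference away from the tissue difference to obtain ΔC. This allows for sensor mismatch and glucose lost without tissue.

5. Calculate uptake per spheroid as Q·ΔC/N, where Q is the flow rate and N is the number of spheroids. Because 1 mM equals 1 nmol per µL, entering Q as 2 µL per minute, ΔC in mM and N as 20 gives nanomoles per spheroid per minute.

6. Repeat with independently loaded chambers and report the spread among them. State the flow rate, inlet glucose and spheroid size so that readers know the conditions to which the rate applies.

She can write up the directly calibrated values.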